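Testing PKR and TRIF together in cell death caused by injected dsRNA

When long double-stranded RNA (dsRNA) is injected into the cytoplasm, it is natural to credit the resulting death to PKR or RIG-I-like receptors and ignore TRIF, the adaptor for endosomal TLR3. In HeLa cells, however, full, rapid killing needs both PKR and TRIF. Injecting 1 µg/µl poly I:C kills nearly all cells, most within about six hours. PKR knockout prevents efficient killing, TRIF knockout protects partly, and double knockout protects fully. RIG-I, MDA5, MAVS and IRF-3 are individually dispensable.

The two pathways cooperate. Poly I:C in the medium kills few cells, PKR activation alone kills about half, and together they kill nearly all, a synergy that requires TRIF. PKR makes the TRIF signal lethal at least partly by lowering the caspase 8 inhibitor cFLIP.

Follow PKR, TRIF and double knockouts over time, and activate the pathways alone and together. Treat PKR knockout cells expressing a gyrase B–PKR fusion with 10 nM coumermycin A1, 5 µg/ml poly I:C in the medium, or both. Blot both cFLIP isoforms and cleaved caspase 8 at 3 hours, and follow survival for 12 hours. Expect cFLIP knockdown to sensitise cells to external poly I:C, and overexpression to partly rescue combined stimulation.

Test acidification inhibitors even when injecting. Six-hour pretreatment with 20 µM chloroquine or 20 mM ammonium chloride reduces death. Stain stress granules to check that PKR still responds.

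Injected RNA may reach TLR3 in endosomes, but this isn't established, as a cytosolic sensor could engage TRIF while the drugs protect through side effects. Before naming TLR3, check that its knockdown protects as much as TRIF knockdown. Before claiming transfer from the cytosol, control for leakage by expelling the same dose beside PBS-injected cells and scoring nuclear IRF-3.

Dependence on PKR and partly on TRIF also holds in HeLa cells with transfected poly I:C and with Sendai and Sindbis viruses. Injected natural long dsRNA kills as rapidly as poly I:C. Start with the same design for natural dsRNA, other cells or lower doses, without assuming TRIF dependence. The usual RIG-I and interferon explanation still fits short 5′-triphosphate dsRNA, which causes slow, partial death without stress granules when co-injected with RIG-I protein. Direct MAVS activation does not synergise with PKR.

Do not rule out TRIF because the RNA went into the cytoplasm or because external poly I:C barely kills. Test it while PKR is active.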